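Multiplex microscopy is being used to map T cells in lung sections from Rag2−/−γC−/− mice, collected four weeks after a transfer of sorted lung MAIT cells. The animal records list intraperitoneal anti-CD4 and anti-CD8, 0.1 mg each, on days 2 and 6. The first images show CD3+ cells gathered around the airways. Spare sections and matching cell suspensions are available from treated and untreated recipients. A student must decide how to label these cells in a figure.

Labelling them "double-negative MAIT cells" would confuse antibody exposure with permanent subset loss.

**Which cells should be present?**
Expect CD4+, CD8+ and double-negative MAIT cells, near their usual abundance. Two early doses clear conventional contaminants but barely reshape the expanded graft.

**How should the student identify them?**
Stain for both coreceptors, ruling out masking by residual antibody. Verify tetramer binding, counts and subsets in both sets of suspensions, since the evidence for preservation is only descriptive.

**Would finding every subset prove that none was killed?**
No. Temporary depletion followed by regrowth remains possible.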